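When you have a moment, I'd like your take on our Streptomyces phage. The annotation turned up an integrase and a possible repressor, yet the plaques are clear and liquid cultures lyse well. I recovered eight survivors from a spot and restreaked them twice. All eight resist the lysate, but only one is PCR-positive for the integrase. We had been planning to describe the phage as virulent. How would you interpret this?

I would hold off on calling it virulent. My best bet is a temperate phage that lysogenises infrequently under your conditions, which is quite compatible with clear plaques and good lysis. The seven negative survivors are probably resistant mutants, and the positive one is a candidate lysogen.

That signal could also be carried-over phage or an unstable carrier state, since two restreaks may not clear phage from mycelium. Take the isolate through two or three rounds of single-spore purification, then repeat the PCR with a second phage target, the parent strain as a negative control, and a host gene to confirm that all eight templates amplify. Spot filtered supernatant on the parent, with and without mitomycin C induction, remembering that some Streptomyces prophages induce poorly.

The decisive test is to sequence that survivor and find both phage-host junctions, then confirm them by PCR. Stable carriage with an integrated genome and phage release establishes it as temperate.

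Less likely, a second, lytic phage survived plaque purification and is masking lysogeny by killing most lysogens. Check this lysate's de novo assembly for another well-covered phage contig, and test several plaques by integrase PCR, with uninfected lawn as a control. If it is mixed, separate the phages and retest each.

If the survivor's signal disappears, screen another 30 to 50 survivors from spots incubated for several more days, and check whether the repressor is truncated, as you may have a clear-plaque derivative of a temperate phage. Until then, I would write that it "forms clear plaques and encodes a putative integrase and repressor, suggesting a temperate lifestyle."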